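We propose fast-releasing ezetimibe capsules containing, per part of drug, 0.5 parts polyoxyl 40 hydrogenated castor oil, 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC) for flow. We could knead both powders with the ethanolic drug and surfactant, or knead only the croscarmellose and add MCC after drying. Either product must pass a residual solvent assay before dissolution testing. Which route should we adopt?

Leftover ethanol is the obvious concern, but your assay covers it. My concern is that the first route takes a flow aid through wetting and drying. Solids dried together can acquire a structure that changes how fast their contents escape, although the ingredients are identical. Here the flow aid is MCC, which makes up most of the mass and may form a matrix around the drug. That explanation is unproven, but saving a blending step could cost about half your ten-minute release.

I would take the second route. Drying with MCC can slow or speed release relative to a dry blend, and neither high solubility nor low crystallinity guarantees a fast product. Use minimal ethanol, knead with croscarmellose alone, dry at 40 °C for a day, sieve to 0.3–0.85 mm, and then blend in the MCC. Because labs get mixed results, please budget for comparing its early dissolution with both a dry blend and the first route, matched in composition and sieve fraction.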